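When does "nothing happened" just mean "not yet"? I've been reading about enzymes that burst bacteria. Weakened variants can leave a suspension cloudy for an hour and then clear it quickly, possibly because wall damage has to accumulate. A run timed for the normal enzyme labels them inactive.

Bacteria stressed by overproducing fatty acids can likewise keep forming new colonies for days, probably because injured cells restart at different times. An overnight count misses living cells. In both, the healthy case sets the clock.

Now to my tolerability protocol.

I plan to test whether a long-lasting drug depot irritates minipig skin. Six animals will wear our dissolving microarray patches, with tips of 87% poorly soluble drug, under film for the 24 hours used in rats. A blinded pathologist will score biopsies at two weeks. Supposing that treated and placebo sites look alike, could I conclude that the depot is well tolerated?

I too am borrowing a cutoff from a quicker system, and before a slow process finishes it can look absent. The rat is my normal enzyme, and peeling off the patch is my overnight count. Undetached tips would come away with it, so I might declare a depot harmless in skin that scarcely held one. Unlike a late recount, a later biopsy couldn't rescue this, because removal ends delivery.

Tips like mine can take days to dissolve in living minipigs, probably for lack of water, even when hours suffice in excised skin. I'll pilot 24, 48 and 72 hours in live animals, examine and assay the removed patches, and measure drug in skin and plasma. The tolerability study gets the shortest acceptable wear at which tips have gone, residue has levelled off and exposure outlasts removal.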